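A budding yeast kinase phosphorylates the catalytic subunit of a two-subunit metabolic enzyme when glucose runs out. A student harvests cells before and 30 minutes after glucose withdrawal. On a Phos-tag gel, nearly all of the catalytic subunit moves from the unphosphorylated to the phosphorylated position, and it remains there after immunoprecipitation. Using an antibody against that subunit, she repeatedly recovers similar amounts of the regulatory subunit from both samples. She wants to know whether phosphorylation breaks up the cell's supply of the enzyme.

**Question 1. Could her immunoprecipitation have missed extensive dissociation of the phosphorylated enzyme?**

No. A subunit pulldown conceals a large effect when that effect is restricted to a small minority of complexes, typically those still attached to a kinase. The overall loss is then the affected fraction times the proportion that dissociate, which can easily be under 1%. In that setting, one precipitates the kinase and compares the ratio of the subunits it carries.

Here the Phos-tag gel shows that modified molecules have accumulated until they make up almost the whole population. However few are touching the kinase at harvest, nearly all bear its phosphate. If phosphorylation released the partner from half of them, the signal would drop by roughly half. Her question also concerns the overall supply, which is exactly what her antibody samples.

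**Question 2. How should she complete the measurement?**

She should keep the catalytic subunit as bait and follow the standard procedure.

1. Lyse independent cultures from each condition in the same mild buffer with phosphatase inhibitors.
2. Precipitate from equal amounts of protein, including a nonspecific IgG sample.
3. Blot inputs and eluates for both subunits, avoiding saturated exposures.
4. Verify that input levels and bait recovery are comparable.
5. Subtract background and divide the regulatory signal by the catalytic signal in each eluate.
6. Compare this value before and after withdrawal, reporting its uncertainty across cultures.

A kinase pulldown would consume more material and miss the released, phosphorylated enzyme that she cares about.

**Question 3. What may she conclude if the normalized values agree?**

She may take the result at face value: phosphorylation does not cause substantial dissociation of the enzyme under these conditions. The spread among her replicates sets how small a loss she can exclude. Whether phosphorylation changes the enzyme's catalytic rate is a separate matter, which calls for an activity assay.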